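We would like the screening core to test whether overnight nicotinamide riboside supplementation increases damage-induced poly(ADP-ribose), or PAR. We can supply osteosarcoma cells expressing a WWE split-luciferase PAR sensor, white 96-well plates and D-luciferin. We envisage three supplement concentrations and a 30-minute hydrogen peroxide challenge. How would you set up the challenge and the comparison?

Both additions change the chemistry of the cells on which your signal depends. An indirect measure can drift away from its target when treatment alters how it is generated. Soil given sugar, for example, may release less carbon dioxide from its own organic matter without decomposing more slowly, possibly because the microbes have switched fuel.

For you, light could fall while PAR remains abundant, burying any benefit of the supplement. This sensor responds increasingly to peroxide between about 12.5 and 50 µM, but the several hundred micromolar usual for immunoblots suppresses it and can mimic a failed construct. Oxidative interference is the suspected reason.

We would therefore challenge with 25 µM, in eight wells per condition, then change to medium containing 150 µg/mL D-luciferin and read after four minutes. Please also send a matched line carrying the nonbinding WWE mutation R163A. At each supplement level, we will calculate the peroxide-to-vehicle ratio for both lines, and report extra PAR only where the sensor's ratio increases and the mutant's stays flat.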